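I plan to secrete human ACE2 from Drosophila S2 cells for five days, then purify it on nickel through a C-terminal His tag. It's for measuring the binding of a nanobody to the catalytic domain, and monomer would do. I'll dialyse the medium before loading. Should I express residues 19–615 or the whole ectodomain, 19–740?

**Best answer:** People will warn that insect medium interferes with nickel resin, but your dialysis covers that. I'd look at the five days during which an enzyme sits among possible substrates. Unstabilised mixtures drift away from what you made. Peptide–mRNA transfection particles, for instance, can become less toxic over weeks of refrigeration, possibly as free peptide joins them.

Your drift would be unwelcome. ACE2 is a zinc carboxypeptidase, and in Sf9 cultures the whole ectodomain is secreted well but probably chews off its own C-terminal tag. The poor recovery mimics failed expression. S2 cells may give the same result.

Choose 19–615, which happens to purify with a C-terminal tag despite being active. Check your host by blotting pilot medium with anti-ACE2 and anti-His, where both should be strong. If you later need the dimer, use 19–740 with the pocket-blocking mutation T371W. That yields about 10 mg/L in Sf9, whereas protecting the tag with EDTA yields 1 mg/L at best.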